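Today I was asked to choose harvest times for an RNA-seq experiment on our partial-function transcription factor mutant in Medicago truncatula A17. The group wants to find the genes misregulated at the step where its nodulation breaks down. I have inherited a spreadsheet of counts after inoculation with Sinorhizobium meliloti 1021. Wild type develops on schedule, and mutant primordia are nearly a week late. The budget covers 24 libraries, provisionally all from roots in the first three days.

My harvest dates depend on that early block being general, and I have only seen it with 1021. That strain is a mediocre partner for A17 and can magnify a weak mutant's lag without slowing wild type. I could spend every library before the persistent defect even begins.

So I need a pilot first. I will give both genotypes either 1021 or S. medicae WSM419, side by side at matched density, adding a null if we have seed. I will inspect curls and threads with lacZ-marked bacteria on day 3, then tally primordia, white nodules and pink nodules on days 4, 10 and 18. What matters most is whether the gap between genotypes changes with strain.

If the early lag survives both inoculations, I will keep the early harvests. If WSM419 removes it but pink nodules remain scarce, I will move libraries to maturation with that strain, after checking acetylene reduction at three weeks and sections at four. Abnormal threads would still justify one early harvest.

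Few data exist on this effect, so I will let the pilot decide.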